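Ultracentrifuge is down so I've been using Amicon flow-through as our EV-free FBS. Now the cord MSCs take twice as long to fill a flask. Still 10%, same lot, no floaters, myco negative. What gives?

The Amicon is almost certainly stripping your serum. Even a 100 kDa membrane retains much of the albumin, lipoproteins and carrier-bound growth factors, so 10% flow-through behaves like very low serum.

Expand in normal FBS to 70 to 80% confluence, wash twice with PBS, and use flow-through or serum-free medium only for a 24 to 48 hour collection, though even that can weaken immunomodulation. If they must keep growing, buy depleted FBS or borrow an ultracentrifuge (medium with 20% FBS, 100,000 g, 18 hours, then dilute to 10%).

PEG precipitation also spares more protein. Mix four parts FBS with one part 50% w/v PEG 6000, refrigerate overnight, spin at 1,500 g for 30 minutes, and use the sterile-filtered supernatant at 5%. Check growth first and include a PEG-only control, since effects on cord MSCs and their vesicles are uncertain.

To confirm the cause, split a slow flask into normal and flow-through media and count after three days. If normal serum doesn't rescue them within a passage, suspect senescence and thaw an earlier vial. Keep these EV preps separate from your old ones, since starvation can change their cargo.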